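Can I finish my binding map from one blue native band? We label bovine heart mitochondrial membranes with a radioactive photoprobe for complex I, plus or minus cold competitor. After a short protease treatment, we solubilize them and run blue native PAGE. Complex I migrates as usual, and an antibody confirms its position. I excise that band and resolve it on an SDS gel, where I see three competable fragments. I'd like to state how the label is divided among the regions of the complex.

Your three fragments are the labeled pieces that stayed with the complex through cleavage, detergent and electrophoresis. A nicked complex can drop a domain without visibly changing its migration, and that domain could carry much of the label. Your antibody follows only the piece it binds. Evidence for such loss is thin and comes from gradients, so test it in your system.

Run the entire native lane in the second dimension, including the well and front, and analyze the insoluble pellet too. Do this for both competitor conditions and for undigested material. Identify every competable spot by mass spectrometry, because released pieces may migrate beside unrelated proteins that also bind your probe.

Sum each complex I fragment's competable signal wherever it runs, allowing for loading. If released regions carry a fraction f of the total, multiply your band-only shares by (1 − f).

Finally, check the total against undigested complex, and load a digest of labeled, purified complex straight onto an SDS gel. Additional labeled bands suggest loss, although purification can change labeling and cleavage.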